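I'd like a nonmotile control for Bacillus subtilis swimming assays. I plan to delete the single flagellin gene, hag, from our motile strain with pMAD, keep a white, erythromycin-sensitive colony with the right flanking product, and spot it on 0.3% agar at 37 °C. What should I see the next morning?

Your control must lack a function entirely, while its credentials concern just one locus and a vector. Evidence that narrow cannot exclude another source of the same function in the genome.

Cells without hag should stay near the spot. A clone expressing hag from another position might swim outward despite passing your screen. You could then blame the agar, or count real swimming as background.

During pMAD deletion, some clones end up with the target at another locus even though the parent had one copy. The cause and frequency are unknown, but the right junction and vector loss aren't proof of a knockout. Keep several purified candidates and run a PCR with both primers inside the deleted part of hag. Include parental DNA and a no-template reaction, and check that each candidate's DNA amplifies at an unrelated locus. Choose your nonmotile control from those that give no hag product when these controls work.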